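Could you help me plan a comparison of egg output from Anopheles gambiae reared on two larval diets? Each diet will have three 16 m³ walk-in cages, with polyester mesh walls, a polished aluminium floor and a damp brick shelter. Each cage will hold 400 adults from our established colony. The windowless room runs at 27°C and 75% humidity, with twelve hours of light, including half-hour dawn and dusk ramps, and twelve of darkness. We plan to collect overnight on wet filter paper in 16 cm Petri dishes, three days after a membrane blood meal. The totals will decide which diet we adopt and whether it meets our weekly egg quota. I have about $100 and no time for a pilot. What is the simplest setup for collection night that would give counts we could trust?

I start with a gravid female leaving the brick shelter at dusk. For her eggs to be counted, she has to choose my dish, which she finds largely by moisture and visual contrast. Anopheles gambiae favours dark, wet targets, and white paper on polished aluminium offers little contrast. The reflective floor might itself look like water in dim light. She can drop eggs in flight, and any landing on bare metal could dry out and go uncounted.

Does using an established colony settle that? It makes acceptance of wet paper likely, but doesn't tell me she will find a small dish in 16 m³. Darkness doesn't settle it either, because laying can begin during the dusk ramp. And although identical cages might preserve the diet ranking, even equal losses would understate output against the quota.

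The damp brick is another place eggs could go. Removing it would disturb resting females, but at 75% humidity, with sugar solution available, they should manage a night with it dry.

The other worries seem smaller. Three days at 27°C is enough for eggs to mature, and morning collection comes before hatching. Paper over a well-soaked backing should stay wet overnight.

So I would keep your dishes and timing, with two precautions applied identically in all six cages. First, cover the floor with cheap, matte, pale paper, kept dry, and make the dish the one dark target by using black plastic beneath and around its wet filter paper. Second, stop wetting the bricks early enough for them to be dry on collection night. In the morning, count the dishes and add any strays on the floor paper, checking before stepping on it.

That should fit within $100. I expect most eggs to land in the dishes and am fairly confident in those totals, though I can't say how many the bare floor would have cost.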